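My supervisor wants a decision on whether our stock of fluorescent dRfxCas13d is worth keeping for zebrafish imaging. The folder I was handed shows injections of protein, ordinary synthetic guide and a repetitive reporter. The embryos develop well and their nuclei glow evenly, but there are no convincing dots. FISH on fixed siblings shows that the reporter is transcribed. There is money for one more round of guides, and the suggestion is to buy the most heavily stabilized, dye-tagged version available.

It is too soon to discard the protein, because some orthologs label only with modified guides. What matters is where the modification sits. Buying everything at both ends would alter the direct repeat, which Cas13 needs to recognize. With dPspCas13b, Cy3 on the repeat end can kill labeling, whereas on the 5′ spacer end it helps. That warning has a narrow basis, and I cannot assume it covers every chemistry or ortholog, but another blank result would leave me unable to tell whether the protein or the guide was at fault.

In an Rfx guide the repeat comes first, so my free spacer end is 3′. I will request 2′-O-methyl phosphorothioate on those final three nucleotides, an untouched 5′ repeat and HPLC purification. I can skip the dye, which would only report delivery.

Then I will inject it next to the old guide and a non-targeting one, and try more protein, which can help with Rfx. I will look for small nuclear puncta distinct from nucleoli and verify them by single-molecule FISH. Even if the reporter works, endogenous targets will need their own check.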